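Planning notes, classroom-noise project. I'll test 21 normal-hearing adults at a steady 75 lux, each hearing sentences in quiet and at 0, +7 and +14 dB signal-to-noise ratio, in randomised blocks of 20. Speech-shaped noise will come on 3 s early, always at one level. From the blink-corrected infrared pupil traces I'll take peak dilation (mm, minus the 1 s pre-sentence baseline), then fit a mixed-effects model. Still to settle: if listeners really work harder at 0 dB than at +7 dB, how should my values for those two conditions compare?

Baseline-subtracted peak dilation was established largely in cooperative adults hearing short sentences under steady lighting. It relies on a pupil with room to dilate, comparable baselines and listeners who keep trying. Your design fits: 75 lux should leave pupils mid-range, the fixed noise has the same onset and level in both conditions, and normal-hearing adults understand most sentences at 0 dB, so they shouldn't give up.

Could millimetres give a different answer from scaled values? Each listener supplies both conditions, so dividing by that person's baseline or range changes their weight in the average, but not the sign of their difference. A reversal would need listeners with opposing effects or very different baselines between conditions. Even a 0.2 mm baseline shift on a 4 mm pupil changes the divisor by only 5%.

Anticipating a hard block could also raise the baseline and trim the measured peak, but between these manageable conditions that is more likely to shrink the difference slightly than erase it. Your recorded baselines will show any shift.

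Expect larger peak dilation at 0 dB than at +7 dB, probably by roughly several hundredths to a tenth of a millimetre. Keep the millimetre measure, with listener intercepts and condition slopes in the model.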